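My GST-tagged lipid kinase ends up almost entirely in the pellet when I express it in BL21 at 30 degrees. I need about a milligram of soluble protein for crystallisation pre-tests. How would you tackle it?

I'd lower the expression temperature first, because slower synthesis often rescues folding.

1. Grow to an OD600 of about 0.6, cool to 16 to 18 degrees, and induce overnight with 0.1 mM IPTG. Test 50 mL cultures, including Rosetta cells if the gene is eukaryotic.
2. Lyse in 50 mM Tris pH 8, 300 to 500 mM NaCl, 10% glycerol and 1 mM DTT, with protease inhibitors and nuclease. Keep sonication gentle and cold.
3. Split the lysate and add 0.5 to 1% Triton X-100 or CHAPS to one half. Lipid kinases can pellet with membranes, so release by salt or detergent suggests membrane binding, while staying insoluble suggests inclusion bodies.
4. Compare total, soluble and bead-bound fractions on a gel, then scale up. Even 0.2 mg of purified protein per litre gets you there with five or six litres.
5. If it stays insoluble, switch to a cleavable MBP or SUMO tag and trim disordered regions using an AlphaFold model. Chaperone co-expression is also worth a try.

Before scaling up, cleave the tag from a small sample and check gel filtration and activity, since fusions can keep misfolded protein in solution. If two rounds fail, move to insect cells rather than refolding. For a large kinase such as a class I PI3K, I'd go there straight away.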